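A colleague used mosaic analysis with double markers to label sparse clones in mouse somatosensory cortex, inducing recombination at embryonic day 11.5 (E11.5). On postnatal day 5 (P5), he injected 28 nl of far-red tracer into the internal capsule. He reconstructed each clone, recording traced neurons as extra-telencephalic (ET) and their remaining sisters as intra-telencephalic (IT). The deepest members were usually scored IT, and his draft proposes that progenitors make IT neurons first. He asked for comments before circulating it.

The proposed order could be backwards, because nothing positively identifies these sisters as IT. Clones induced this early include E12.5-born neurons. Small capsule injections largely miss them while labeling mainly E13.5-born cells. The missed cohort also lacks callosal labeling and may be a TLE4-positive layer 6 population.

He should repeat the tracing through the corpus callosum at P5, while IT neurons retain their transient axons. He can saturate the tract opposite the clones with 0.5% far-red cholera toxin B, starting 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Each site takes about 460 nl across depths of 1.05–1.35 mm, at no more than about 9 nl per second.

At P10, he should keep only brains with most upper-layer neurons labeled, then divide traced deep-layer neurons by all deep-layer excitatory neurons in each clone. This gives the IT fraction. Negative sisters are only presumptive ET, since deep-layer labeling may be incomplete. Some animals should receive both injections in distinguishable colors, with doubly negative cells reported separately and tested for TLE4.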